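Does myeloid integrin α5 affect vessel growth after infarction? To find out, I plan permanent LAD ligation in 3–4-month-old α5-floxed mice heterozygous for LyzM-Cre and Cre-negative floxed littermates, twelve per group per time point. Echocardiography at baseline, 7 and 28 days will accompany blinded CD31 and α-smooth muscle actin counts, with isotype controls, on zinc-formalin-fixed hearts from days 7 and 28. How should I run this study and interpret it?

A false negative could arise despite correct genotypes and clean isotype controls if infarct macrophages retained α5. LyzM-Cre deletes efficiently in most neutrophils and macrophages, although less completely in monocytes. Escape would have to be extensive to hide a substantial effect, which is unlikely with this driver, but measuring α5 on day 7 infarct macrophages would settle it.

A false positive could come from the driver itself, since only one group expresses Cre and lacks one Lyz2 copy. Heterozygotes retain lysozyme expression and generally have little phenotype, so a sizeable vascular effect is unlikely. Cre-negative floxed littermates are an appropriate comparison.

Selective survival could also mislead, because permanent ligation causes rupture mainly on days 3–7, particularly in males. If one genotype lost its largest infarcts, its survivors would look deceptively healthy. That would require several excess deaths in one group, which would be apparent from survival records and necropsies. Nothing given suggests that such an imbalance should be expected.

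The study can proceed as planned, with sexes balanced, deletion confirmed and enough operations to leave twelve evaluable hearts per group. Sample matched ventricular levels, record infarct size, and count infarct, border and remote zones separately. Count CD31-positive microvessels per unit area, and score α-smooth muscle actin only in vessel walls, since myofibroblasts stain abundantly at day 7. Zinc-formalin suits both stains with appropriate retrieval. Fewer infarct and border microvessels in knockouts, with similar remote density and early infarct size, would indicate that myeloid α5 supports angiogenesis, while more would indicate restraint. Fewer muscle-coated vessels at day 28 would suggest impaired maturation. Echocardiography will show whether remodelling changes too, without proving that the vessels caused it. Equal counts with confirmed deletion would argue against a large role, and any effect should be attributed to myeloid cells collectively.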